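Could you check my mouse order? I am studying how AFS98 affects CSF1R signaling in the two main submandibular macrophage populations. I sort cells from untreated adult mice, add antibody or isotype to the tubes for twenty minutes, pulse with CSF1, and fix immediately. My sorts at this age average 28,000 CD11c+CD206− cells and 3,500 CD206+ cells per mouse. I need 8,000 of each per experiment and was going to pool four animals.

Four animals is right. Yields become hard to predict when mice receive the antibody before their glands are harvested. In that setting, CD11c+ cells drop markedly, while CD206+ cells are relatively spared in some labs and heavily depleted in others, so you would have to check your own regimen with a pilot.

Your cells first meet the antibody after sorting. It cannot change how many come out of the gland, and your untreated yields apply directly.

Multiply the 8,000 cells you need by a safety factor of 1.5 to get 12,000. Dividing by 3,500 gives about 3.4, which rounds up to four mice for the CD206+ population. One mouse would cover the CD11c+ population, so the rarer cells set the order. Four mice should provide roughly 14,000 CD206+ and 112,000 CD11c+ cells.

Keep the digestion and gates that produced those averages. Split each sorted population evenly between antibody and isotype tubes, and treat each independent pool as one biological replicate. You can place the order as planned.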